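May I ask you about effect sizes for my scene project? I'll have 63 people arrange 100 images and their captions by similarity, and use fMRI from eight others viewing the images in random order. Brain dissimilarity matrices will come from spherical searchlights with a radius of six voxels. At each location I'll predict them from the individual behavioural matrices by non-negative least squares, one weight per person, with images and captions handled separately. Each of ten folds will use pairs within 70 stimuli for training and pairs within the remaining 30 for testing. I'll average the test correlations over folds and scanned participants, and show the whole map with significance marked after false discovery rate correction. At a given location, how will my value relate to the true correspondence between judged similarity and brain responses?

Your correlation responds to whether scenes judged alike evoke similar voxel patterns, so it helps to imagine a location where they don't. With 63 free weights, the fit would find some chance agreement among the 2,415 training pairs, and that might seem to threaten inflation across the map. However, your 435 test pairs come from 30 different stimuli, with no image shared between the two sets. Weights fitted to noise have nothing to predict there, so test correlations should scatter around zero. Random presentation order also keeps scanner drift and haemodynamic overlap from systematically imitating judged similarity. Overlap between folds makes them dependent but does not bias their mean, and showing the whole map avoids the inflation that comes from reporting only selected peaks.

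Measurement noise works in the other direction. Unreliable brain dissimilarities shrink correlations roughly by the square root of their reliability, so a true correlation of 0.5 with reliability of 0.25 would appear near 0.25. Averaging correlations over eight people steadies that number without undoing the shrinkage. Imperfectly estimated weights cost a little more, although non-negativity and the similarity among raters should limit that loss.

The searchlight also sets what a location means. A six-voxel radius covers roughly 900 voxels, so a centre can score well because of informative tissue near its edge. That broadens the map, but the value remains valid for the sphere.

Your value will therefore be a fair estimate of how well the weighted judgments predict measured brain dissimilarities for new stimuli in that neighbourhood. It should be near zero where no correspondence exists, and below the noise-free correspondence where one does, with no systematic inflation from fitting. You can keep the design as planned, adding a noise ceiling if you want to compare effect sizes between regions.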